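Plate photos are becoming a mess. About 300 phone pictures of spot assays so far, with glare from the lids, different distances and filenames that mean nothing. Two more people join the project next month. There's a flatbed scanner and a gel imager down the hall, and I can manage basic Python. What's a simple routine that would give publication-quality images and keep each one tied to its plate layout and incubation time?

Use the flatbed, since it fixes distance and lighting, and give every plate a unique ID that links it to a shared spreadsheet.

1. Label each plate's side with an ID such as P0301 and an orientation mark. Spot using one printed grid.
2. Record the ID, owner, medium, temperature, spotting time and layout name. In a second sheet, map each layout's positions to strains and dilutions.
3. Tape a card positioning template to the scanner. Scan plates with lids off, agar facing the glass, under a matte black box. Wipe the glass with 70% ethanol between batches.
4. Save 600 dpi TIFFs with automatic corrections off, on fixed days such as 2, 3 and 5. Check orientation once with an asymmetric pattern.
5. Have a Python script ask for the ID, copy the scan to a name like P0301_072h.tif using the spotting and scan times, and log it.
6. Back up the originals untouched, and apply identical adjustments to copies you're comparing.

If the scanner can't focus on the agar, use the gel imager with white epi-illumination and fixed zoom and exposure.

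For the existing photos, extract EXIF timestamps and match only the useful ones to your notebook. Tape the routine beside the scanner before the newcomers arrive.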